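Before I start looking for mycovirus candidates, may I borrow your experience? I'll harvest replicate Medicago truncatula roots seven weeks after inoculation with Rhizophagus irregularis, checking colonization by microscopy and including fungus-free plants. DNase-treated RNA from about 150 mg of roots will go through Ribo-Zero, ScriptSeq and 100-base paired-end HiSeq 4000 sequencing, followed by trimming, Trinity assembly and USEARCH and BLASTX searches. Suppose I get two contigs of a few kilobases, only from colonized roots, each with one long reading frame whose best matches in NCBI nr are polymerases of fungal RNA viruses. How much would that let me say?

Let's follow the RNA. We start with plant tissue, fungus inside it and any accompanying microbes. DNase removes most DNA, and ribosomal depletion keeps viral RNA whether or not it is polyadenylated. Scarce viruses, or ones too divergent to match the database, may drop out, but that limits completeness without weakening our two hits.

Next we fragment, sequence and assemble. Could Trinity invent these contigs? It can misjoin repeats or merge related variants, but accidental joins would hardly build kilobases of open reading frame resembling a viral polymerase, twice, and only in colonized roots. Ends or strain details might be wrong, but wholesale invention is very unlikely. Mapping read pairs back should show continuous support.

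Then we assign a source. The fungus-free plants argue against a plant or reagent origin, and the fungal virus matches point the same way. A transcribed viral insertion in the fungal genome, or a virus of another fungus in the inoculum, remains possible. Intact reading frames and microscopically confirmed colonization make a virus of Rhizophagus the simpler explanation.

So we could report two credible candidate mycovirus sequences associated with R. irregularis colonization, most likely hosted by that fungus. We should check polymerase motifs and phylogeny, and that the contigs represent distinct viruses. RT-PCR across each contig, with no-RT and genomic DNA controls, and detection in cleaned spores would firm up continuity and host. Complete genomes, replication and effects on the symbiosis would each need further evidence.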